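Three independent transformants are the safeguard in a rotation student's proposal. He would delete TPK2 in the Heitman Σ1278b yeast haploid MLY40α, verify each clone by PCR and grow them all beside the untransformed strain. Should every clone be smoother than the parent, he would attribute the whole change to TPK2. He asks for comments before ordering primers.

Independent clones cannot reveal a mutation that they all inherit. MLY40α has a premature stop in RIM15, so each would effectively be a double mutant. In this lineage's haploids, deleting TPK2 reduces wrinkling slightly at most, and RIM15 loss enlarges that defect while hardly changing the parent. All three clones could agree and still exaggerate the role of TPK2. He should confirm by sequencing that the related MATa haploid MLY41a has the intact G at RIM15 position 1216, make his deletions there and compare them with MLY41a itself.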